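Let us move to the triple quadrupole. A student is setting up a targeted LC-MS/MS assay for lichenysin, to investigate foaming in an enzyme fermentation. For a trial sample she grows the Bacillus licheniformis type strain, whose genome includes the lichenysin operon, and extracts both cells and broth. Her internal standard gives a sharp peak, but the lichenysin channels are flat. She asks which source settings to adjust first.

Before she touches the source, she should grow and extract a chemically verified lichenysin producer alongside her strain. An operon only makes the product a candidate, and this type strain can carry it without yielding detectable lichenysin. Tuning cannot recover something the sample lacks. She should keep testing both fractions, since some lipopeptides, notably pumilacidins, stay mostly on cells. If the producer gives peaks, protein fingerprinting confirms her strain, and other media and harvest times remain negative, she writes “not detected under these conditions” and develops the assay with the producer.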